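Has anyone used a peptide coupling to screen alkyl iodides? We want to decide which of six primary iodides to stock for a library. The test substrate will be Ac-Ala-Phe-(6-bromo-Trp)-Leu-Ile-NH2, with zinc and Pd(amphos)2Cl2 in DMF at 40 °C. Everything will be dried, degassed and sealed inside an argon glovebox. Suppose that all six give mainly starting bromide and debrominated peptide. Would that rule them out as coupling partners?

Best answer: Air and moisture are the obvious suspects, but your drying and glovebox handling deal with those.

Look instead at what all six vials share, a water-repelling substrate and one solvent. If a common ingredient scarcely dissolves, its supply can limit every reaction in a screen. Good and bad candidates then fail together, because the thing being varied was never the bottleneck.

Your pentapeptide is a likely candidate for that. The outcome you describe, unreacted bromide plus bromine loss, is characteristic of hydrophobic bromotryptophan peptides in neat DMF, with poor solubility the probable culprit. You could end up rejecting six perfectly useful iodides.

Set up the screen in a blend. DMSO dissolves these peptides without shutting down the coupling, but keep it in the minority, since neat DMSO tends to yield less. Use anhydrous DMF/DMSO at 3:2 first and look for undissolved peptide before adding it to the zinc. The optimum isn't firmly established, so also try 3:1, with iodobutane as a known partner. Once that reference gives mostly product and under 10% debromination, test all six in the same blend and rank them by product peak.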